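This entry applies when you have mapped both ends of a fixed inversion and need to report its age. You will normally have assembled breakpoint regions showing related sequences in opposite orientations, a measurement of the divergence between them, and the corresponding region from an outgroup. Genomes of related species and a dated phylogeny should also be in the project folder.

1. Bracket the age between the carriers' common ancestor and their split from the nearest noncarriers, because this does not depend on the copies' history.
2. Inspect both breakpoints, because splitting an older tandem pair mimics staggered breaks, even with a single-copy outgroup. Shared intergenic DNA and truncated genes favor simultaneous origin. Complete genes suggest earlier duplication.
3. Calculate T = K/(2r) from corrected neutral divergence K and per-lineage rate r. Adopt T only if structure and bracket support it. Otherwise call it an approximate maximum, assuming no later gene conversion, because duplication may have come first.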